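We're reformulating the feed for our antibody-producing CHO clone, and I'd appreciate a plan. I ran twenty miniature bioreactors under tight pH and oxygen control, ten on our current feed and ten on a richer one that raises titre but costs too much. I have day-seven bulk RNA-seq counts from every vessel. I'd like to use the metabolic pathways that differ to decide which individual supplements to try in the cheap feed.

Your supplement list will inherit any mistakes in the pathway list, and tightly controlled clonal cultures invite a particular one. With little variation between vessels, a twofold change can score several times higher in an abundant transcript than in a scarce one. Gene-set enrichment analysis (GSEA) normally judges those scores against relabelled samples, where the extremes collapse. A couple of plentiful enzymes could thus make their whole pathway seem altered.

Measure that variation first, as edgeR dispersions from raw counts. The nearer they fall to 0.01 or below, the greater the concern.

Then take median-of-ratios normalized counts and divide each gene's between-feed difference in means by the sum of its two standard deviations. Display these scores as boxplots across count-ordered blocks of 1,000 genes.

Should the spread still be increasing above a few tens of reads, switch to preranked GSEA, with every expressed gene, signed scores, unweighted scoring and gene-set permutation. A constant spread with dispersions largely over 0.1 lets you keep sample permutation.

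Prioritize supplements for pathways supported by many genes and also by camera, since preranking overstates significance when enzymes are co-regulated.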